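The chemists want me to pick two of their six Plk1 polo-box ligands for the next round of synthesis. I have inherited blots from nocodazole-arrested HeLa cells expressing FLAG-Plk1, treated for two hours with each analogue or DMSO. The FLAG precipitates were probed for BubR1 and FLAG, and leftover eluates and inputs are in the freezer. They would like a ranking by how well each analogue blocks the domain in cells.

Ranking by BubR1 loss could advance the wrong molecules. BubR1 docks at a site phosphorylated by Cdk1, and Plk1 helps keep Cdk1 active. Probably through that feedback, inhibiting Plk1 can remove a third to over half of the BubR1 signal without any competition, even with nocodazole and okadaic acid. If indirect effects halve recovery, an analogue that blocks 50% will score 75%.

I will base the ranking on PBIP1/CENP-U, which Plk1 primes itself.

1. I will rerun the frozen samples on a gel that resolves PBIP1's forms, using an antibody that detects the phosphorylated ones. The slow band is the one that co-precipitates.
2. For each eluate, I will calculate R = background-subtracted phospho-PBIP1 / precipitated FLAG-Plk1, then F = R(analogue) / R(DMSO). Apparent inhibition is 1 − F.
3. I will measure shifted and unshifted PBIP1 separately in the inputs, since a steady total can hide lost priming. Wherever the shifted form drops, I need a shorter treatment or lower dose.
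4. I will repeat the treatments with compound-resistant bait. F559D suits the allosteric pocket between W410 and F559, at a little under twofold cost in peptide affinity. Other sites need another contact residue changed. First I must confirm in vitro that the mutant binds phosphopeptide and resists all six analogues, because a binding-dead bait reveals nothing.
5. I will favor analogues that lower F on wild type while leaving it near 1 on the mutant. Loss from fully resistant bait is indirect or off-target.

I can also report 1 − F(wild type) / F(resistant), marked as an untested correction that assumes equal, multiplicative indirect effects. The inputs still matter, because resistant bait can sustain priming that wild-type cells lose.

Evidence for the BubR1 problem is narrow and labs disagree, so I will probe the mutant precipitates for BubR1 to see whether it happens here.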